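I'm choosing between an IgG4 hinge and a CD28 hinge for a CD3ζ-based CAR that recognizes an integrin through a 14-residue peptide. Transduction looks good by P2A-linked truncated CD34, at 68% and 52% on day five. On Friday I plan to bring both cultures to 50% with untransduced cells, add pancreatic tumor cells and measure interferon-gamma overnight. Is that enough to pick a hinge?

Your only evidence of CAR expression is CD34, which is a separate protein. One hinge construct can stain well for CD34 while containing almost no CAR, and adjusting to 50% would make that failure look like a hinge effect. Evidence on how commonly this occurs is thin, so examine both cultures before Friday.

Unless you have a validated surface stain for the peptide, use a reducing western blot. Harvest about five million cells per construct today, alongside untransduced cells from that donor. Load equal protein and probe for cytoplasmic CD3ζ at around 0.2 µg/mL. Your small CARs may run close to GAPDH, so give that control its own antibody species and color.

Quantify the unsaturated CAR band, above native 16 kDa CD3ζ, as CAR/GAPDH/0.68 or CAR/GAPDH/0.52. These approximate total receptor per transduced cell, with no established pass mark.

Go ahead with your dilution only if they are comparable. If one CAR is barely visible, keep that hinge under consideration, sequence the vector and remove the CD34 cassette. If that restores expression and activity, test both hinges marker-free.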